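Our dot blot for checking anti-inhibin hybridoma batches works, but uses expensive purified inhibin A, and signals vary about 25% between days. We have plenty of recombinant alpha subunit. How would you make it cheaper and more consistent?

I'd switch routine checks to the recombinant alpha subunit, provided your antibody binds it, and express every result relative to a reference antibody batch on the same membrane. First, compare alpha and inhibin A side by side using several good batches and a weak or deliberately diluted one. If they rank alike, keep inhibin A only for occasional confirmation. Antibodies against beta A or a dimer-dependent epitope won't bind free alpha, and bacterial alpha may lack conformational epitopes. In that case, stay with inhibin A and titrate down the amount per spot.

For alpha, try 1 µL spots containing 1 to 100 ng on nitrocellulose, then choose a loading that gives a clear, unsaturated signal. Freeze antigen and reference antibody in single-use aliquots in low-binding tubes. Spot in triplicate, dry for 30 minutes, and keep incubation times and the secondary lot fixed.

Test each batch at three or four dilutions, because saturating antibody makes weak batches look fine. Include a medium-only control, and use a digital imager, ideally with fluorescent detection. Normalizing to the reference should remove much of the daily variation.

If you check many batches or need tighter numbers, move to an ELISA coated with alpha at about 1 µg/mL, where 10 to 15% variation between days is realistic.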